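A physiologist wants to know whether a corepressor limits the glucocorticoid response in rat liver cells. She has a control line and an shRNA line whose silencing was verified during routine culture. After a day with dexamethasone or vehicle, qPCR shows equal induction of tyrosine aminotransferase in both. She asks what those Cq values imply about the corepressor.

Each PCR cycle ideally doubles the product, so normalized abundance is proportional to 2^−ΔCq, where ΔCq is corepressor Cq minus reference Cq. Dividing one line by the other gives the surviving fraction, R = 2^−(ΔCq_shRNA − ΔCq_control).

Nothing makes R constant. A stimulus can restore the silenced transcript within a day while leaving controls unchanged, although evidence is sparse and comes from another stimulus. She must therefore measure R in the dexamethasone-treated harvest itself. If it has risen toward 1, equal induction decides nothing, and she should retest by deleting the gene.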